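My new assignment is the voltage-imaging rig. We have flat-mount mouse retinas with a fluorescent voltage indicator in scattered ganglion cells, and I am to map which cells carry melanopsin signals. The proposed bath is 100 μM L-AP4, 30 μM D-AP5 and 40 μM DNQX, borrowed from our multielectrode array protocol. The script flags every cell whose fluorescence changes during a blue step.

The usual approach credits melanopsin with whatever survives these drugs, but the OFF pathway may survive them too. GluK1 kainate receptors on OFF bipolar cells are the likely route. The resulting hyperpolarization could go unnoticed in array spike counts and still trip our script.

So I need ACET, at 1 μM, to block those receptors. I will image without drugs, with L-AP4, with all three, and lastly with ACET as well. For each bath I will use 15-second steps covering roughly 11 to 13.5 log photons/cm²/s, allowing for the imaging light's own stimulation. After orienting traces so depolarization points upward, I will subtract baseline from the lower envelope of the last five seconds, then look separately for offset bursts.

Only slow, intensity-dependent depolarizations that outlast the light and withstand ACET belong on my map. Steady dips that ACET largely erases do not.

Experience elsewhere is mixed, so I should patch a few cells before and after ACET, and include equally timed sham additions to exclude delayed action of the other drugs.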